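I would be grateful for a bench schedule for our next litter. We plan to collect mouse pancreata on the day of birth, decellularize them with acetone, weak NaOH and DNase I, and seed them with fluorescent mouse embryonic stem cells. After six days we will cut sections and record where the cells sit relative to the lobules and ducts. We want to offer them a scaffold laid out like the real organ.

The most important step is one you haven't listed, which is to crosslink the pancreata before removing any cells. Otherwise newborn mouse pancreas comes out of this procedure collapsed, with fragmented basement membranes, even though the NaOH exposure is slight. Collagen and laminin would be there, but the layout you want would be lost. A short treatment with the carbodiimide EDC preserves it and still allows the cells to be cleared.

1. Just before use, make 5 mM EDC in 0.1 M MES, pH 4.7. Set aside one native pancreas for histology.

2. Keep the other fresh organs moving in the EDC solution for 5 minutes at room temperature, then rinse them in water. Stick to that dose and time, because more could trap cell-surface proteins.

3. Soak them in acetone for an hour, replace it, and soak for another hour. Rinse in water.

4. Transfer them to 10 mM NaOH and watch for transparency, which takes about 20 minutes. Rinse again.

5. Incubate with 500 U of DNase I at 37°C for 2 hours, and rinse once more.

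6. Section one scaffold and the native sample, and stain for laminin, nuclei and E-cadherin. Look for similar laminin patterns, with both cellular stains absent from the scaffold.

7. Wash the rest for three days in PBS with antibiotics and then for 4 hours in medium.

8. Seed, culture for six days and section.

Expect the stem cells to survive but mostly stay on the outside. Crosslinking lets slightly more enter the large gaps between lobules, but they do not repopulate acinar, ductal or interstitial spaces. Most sulfated glycosaminoglycans are still lost, and any effect of EDC on stiffness or differentiation remains unsettled, so describe the scaffolds as native-like in architecture specifically.

Put EDC first on the schedule, and score surface and interlobular cells separately.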